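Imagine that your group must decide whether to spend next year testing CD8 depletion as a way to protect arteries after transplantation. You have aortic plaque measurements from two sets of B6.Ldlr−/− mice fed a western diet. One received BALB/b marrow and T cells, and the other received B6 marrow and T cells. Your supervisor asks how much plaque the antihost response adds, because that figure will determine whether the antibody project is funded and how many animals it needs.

You will be tempted to subtract one group from the other, and that could cancel a worthwhile project. Remember who builds the plaque. Those macrophages descend from donor marrow, and BALB mice resist atherosclerosis. So your BALB/b recipients can have smaller lesions even while their T cells are making things worse.

The number your supervisor needs requires another experiment. Give BALB/b marrow to two concurrent groups, and add T cells to just one. Marrow alone provokes little graft-versus-host disease in mice, so subtract that group's mean from the mean with T cells. Run a B6 pair alongside, simply to confirm that matched T cells add little.

Now base your power calculation on the share of the BALB/b increase you hope to prevent, together with its variability. When you test depletion, include isotype controls and marrow-only recipients, since some benefit may have nothing to do with alloreactivity.

I should warn you that results differ among laboratories, and the genetic explanation is likely but unproven. Compare your own marrow-only groups before you commit the money.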